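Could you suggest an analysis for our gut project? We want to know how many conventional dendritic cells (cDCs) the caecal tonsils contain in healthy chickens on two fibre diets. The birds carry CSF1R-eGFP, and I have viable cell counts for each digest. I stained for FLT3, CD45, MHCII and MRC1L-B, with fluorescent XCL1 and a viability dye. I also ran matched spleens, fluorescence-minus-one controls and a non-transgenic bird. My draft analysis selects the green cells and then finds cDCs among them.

Move eGFP to the end of your analysis. In spleen, roughly a fifth of cDCs show little or no eGFP despite normal surface CSF1R, so starting with green cells undercounts them. That estimate rests on a few young birds of one line, and tonsils may differ.

Begin with your spleens. Take a broad leukocyte scatter gate, singlets, live cells and CD45-positive cells. Dead cells must go because they bind XCL1 without having its receptor, XCR1. Plot FLT3 against XCL1 binding for everything remaining, and select the FLT3-high XCR1-positive cluster. Place the XCR1 boundary using the control lacking XCL1, and the FLT3 boundary at the bright cluster's lower edge.

Next, revalidate these gates in tonsil. Look for a distinct FLT3-high cluster that nearly all binds XCL1 and is MHCII-high and MRC1L-B-negative. If that holds, divide its events by live singlet events and multiply by the digest's viable cell count.

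Finally, use the non-transgenic sample to divide each bird's cDCs by eGFP. Report that split, but compare diets using both fractions together.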